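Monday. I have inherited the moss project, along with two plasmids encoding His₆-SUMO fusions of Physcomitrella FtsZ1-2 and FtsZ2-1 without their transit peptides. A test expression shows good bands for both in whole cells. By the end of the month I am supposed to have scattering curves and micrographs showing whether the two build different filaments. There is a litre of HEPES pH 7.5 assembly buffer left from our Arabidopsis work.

That bottle is tempting, but these two proteins aggregate at a pH that suits their Arabidopsis relatives. Imitating the stroma is no better a guide, and more KCl would only bring them out of solution.

So I need alkaline conditions from the moment I break the cells. I'll use 50 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, supplemented with 0.5 mM GDP when I cut off SUMO. I must reach for KOH at the pH meter, as sodium is inhibitory.

My cuvette will hold 7.5 µM protein in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol at 25 °C. I'll add 5 mM GTP and watch at 350 nm. A lag is normal, so I won't lower the pH to hurry things.

How will I know the signal is polymer? I'll stain grids with 2% uranyl acetate after ten minutes, with and without GTP. Support for this recipe is thin, so I'll also spin a pilot prep and check the supernatant before scaling up.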